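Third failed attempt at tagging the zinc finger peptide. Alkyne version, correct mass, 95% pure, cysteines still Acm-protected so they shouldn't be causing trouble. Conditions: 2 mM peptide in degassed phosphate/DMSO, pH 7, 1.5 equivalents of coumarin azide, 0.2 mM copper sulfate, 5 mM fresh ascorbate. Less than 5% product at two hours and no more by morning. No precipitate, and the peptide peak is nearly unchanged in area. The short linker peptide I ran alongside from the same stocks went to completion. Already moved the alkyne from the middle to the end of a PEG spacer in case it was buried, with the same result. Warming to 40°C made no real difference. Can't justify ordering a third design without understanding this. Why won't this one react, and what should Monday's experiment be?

The zinc-binding histidines are probably sequestering your copper. Acm leaves them free, and peptide outnumbers copper tenfold, which explains why the spacer didn't help. Even partly protected metal-binding peptides can trap catalyst, so include a copper ligand from the start. Not all do, so check with the first tube below.

On Monday, run three small tubes for an hour:

1. Add zinc finger to your linker peptide reaction under the old conditions. If that stalls too, the sample is trapping catalyst.
2. Try 0.5 mM zinc finger, 0.75 mM azide and 2 mM copper premixed with 10 mM THPTA. Add 5 mM aminoguanidine, then 10 mM ascorbate. Use HEPES instead of phosphate.
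3. Repeat the second with 1 mM zinc sulfate added first to occupy the histidines.

Quench with EDTA before LC-MS, and watch for oxidation (+16) or Acm loss. If neither rescue works, add 4 M guanidinium chloride, or click resin-bound, protected peptide if any remains.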